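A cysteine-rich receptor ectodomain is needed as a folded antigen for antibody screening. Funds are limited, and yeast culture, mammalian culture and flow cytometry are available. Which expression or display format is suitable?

I would use mammalian surface display, transiently expressing the ectodomain on HEK293 cells and screening by flow cytometry. Mammalian cells give a cysteine-rich protein its best chance of correct disulfides and glycosylation, and you avoid paying for purification.

1. Clone the complete ectodomain with a signal peptide, a small tag away from the likely epitopes, and either its own transmembrane segment or a PDGFR anchor. Keep domain boundaries intact so that no disulfide loses its partner, and omit the cytoplasmic tail to limit signaling and internalization.
2. Transfect with about 2 µg DNA per well of a six-well plate, using PEI at 3:1 by mass. Coexpressed GFP gives you positive and negative cells in the same tube.
3. Harvest at 48 hours with EDTA, since trypsin can cleave the antigen. Stain about 100,000 cells per well for 30 to 60 minutes on ice, starting purified antibodies at 5 to 10 µg/mL, and include a viability dye.
4. Confirm folding with the natural ligand or a conformational antibody, because the tag only shows surface expression. Counterscreen on cells displaying an irrelevant protein with the same tag and anchor.

If surface expression is poor, try the full-length receptor, revisit the boundaries, or add any obligate partner subunit. Once it works, a stable pool makes repeated screens cheaper and more consistent.

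Secreted protein is better if you need to sort a yeast antibody library, pan phage, or run ELISAs. Express an Fc fusion from 30 to 100 mL of HEK293 culture, purify on protein A, and counterselect against Fc alone. For affinity measurements, use a monomeric His-Avi version to avoid avidity.

Yeast Aga2p display is cheapest and is useful for small domains or epitope mapping with mutant libraries. However, mispaired disulfides and yeast glycans can mislead a screen, so use it only if a folding probe binds, and confirm hits on mammalian cells.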